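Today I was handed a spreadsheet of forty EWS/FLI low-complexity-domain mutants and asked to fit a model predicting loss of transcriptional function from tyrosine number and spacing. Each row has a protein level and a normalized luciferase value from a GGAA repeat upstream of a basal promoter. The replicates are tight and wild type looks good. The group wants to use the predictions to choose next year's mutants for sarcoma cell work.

My labels need checking before I fit anything. A mutant near zero here could match wild type with the repeat inside its native promoter and still switch on some endogenous genes. I would be teaching the model that partial function means none. I'll request all forty on the native NR0B1 promoter beside the matching isolated repeat, at comparable expression, and keep two scores. Working on only one earns the label context-dependent, and an assay-negative label requires failing both. Nobody knows how common such disagreement is, so I'll also request endogenous rescue data for each class.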